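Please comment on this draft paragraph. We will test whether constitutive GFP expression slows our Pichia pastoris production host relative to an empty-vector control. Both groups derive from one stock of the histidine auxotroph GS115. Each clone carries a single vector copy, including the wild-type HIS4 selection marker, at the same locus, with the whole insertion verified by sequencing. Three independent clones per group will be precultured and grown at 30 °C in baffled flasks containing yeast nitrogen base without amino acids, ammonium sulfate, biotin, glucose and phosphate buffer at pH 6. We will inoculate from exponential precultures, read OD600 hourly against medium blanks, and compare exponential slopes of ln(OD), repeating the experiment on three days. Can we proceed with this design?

The comparison depends on GFP expression being the only systematic difference between the groups, so the first matter to examine is the auxotrophy. GS115 cannot grow without histidine, and this medium supplies none. However, both groups carry wild-type HIS4 in a single copy at the same locus, so both should be equally complemented. An untransformed parent would have been an unsuitable control, whereas the empty vector is the right one.

Integration could also create a false burden through differences in copy number, disruption of different genes or incidental mutations. The verified, matched insertions exclude the first two. Three independent clones per group from one stock make it unlikely that a stray mutation would pass for an effect of GFP.

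The medium could obscure a difference if something else restricted growth. Pichia is known to need biotin and to acidify ammonium media, but biotin and phosphate buffer are both supplied. Oxygen becomes limiting in dense cultures, yet baffled flasks and a comparison confined to exponential growth address that concern. Glucose would repress the commonly used AOX1 promoter, but expression here is constitutive, so the burden should be present during measurement.

The readout is the remaining candidate. GFP absorbs blue light and contributes essentially nothing at 600 nm. A constant difference in light scattering per cell would shift the intercept of ln(OD) without changing its slope. Exponential precultures minimize differences in lag, and with a typical doubling time of roughly two to three hours in minimal glucose, hourly readings give enough points for a fit.

A very small burden might go undetected, but replication across clones and three days provides the variation needed to judge how large an effect the data could exclude. That limits precision without biasing the comparison.

Each plausible source of a misleading result is therefore already handled, and there is good reason for confidence that a reproducible difference in slope would reflect the cost of the GFP cassette under these conditions. The work can proceed as drafted.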